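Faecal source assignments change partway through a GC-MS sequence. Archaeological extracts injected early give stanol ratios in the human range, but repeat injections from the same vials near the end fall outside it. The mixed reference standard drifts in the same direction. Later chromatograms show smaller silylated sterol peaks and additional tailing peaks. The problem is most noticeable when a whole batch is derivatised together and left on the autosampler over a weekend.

The likeliest cause is hydrolysis of the TMS ethers as moisture reaches the waiting vials. This produces tailing free sterols and shifts the ratios because the derivatives break down at different rates. A dirty, increasingly active inlet or column is the other main possibility.

To separate them, inject a freshly derivatised standard and the weekend one back to back, before any maintenance.

- If only the old standard is poor, it is hydrolysis. Dry the extracts thoroughly under nitrogen and rederivatise with about 50 µL of fresh BSTFA with 1% TMCS at 70 °C for an hour. Use dry solvent and new caps, and leave some excess reagent in the vial.
- If both are poor, replace the liner and septum, then trim 20 to 30 cm from the column if needed. Should that fail, try a new ampoule of reagent and check for leaks.

In future, derivatise only what you can run within about 24 hours, with a standard every six to ten injections. Put repeats in separate vials, since pierced septa admit moisture.

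The early assignments are probably sound where the bracketing standards passed. Rerun everything after the last acceptable standard.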